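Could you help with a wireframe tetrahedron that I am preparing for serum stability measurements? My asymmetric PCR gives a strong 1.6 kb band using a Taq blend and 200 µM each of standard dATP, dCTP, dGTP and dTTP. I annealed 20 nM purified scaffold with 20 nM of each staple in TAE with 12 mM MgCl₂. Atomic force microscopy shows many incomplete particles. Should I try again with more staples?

Adding staples is the usual remedy, and its weakness is that it is unlikely to rescue a scaffold carrying too many phosphorothioates. That trouble appears around 35% α-thio-dNTP, while PCR still works, which is why protected scaffolds use only 15–20%.

Your reaction contained only standard nucleotides, so that cause is absent. With just one of each staple per scaffold, small concentration errors leave gaps. Go ahead and anneal 20 nM scaffold with 200 nM of each staple in the same buffer. Check the particles by gel and microscopy before adding serum.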